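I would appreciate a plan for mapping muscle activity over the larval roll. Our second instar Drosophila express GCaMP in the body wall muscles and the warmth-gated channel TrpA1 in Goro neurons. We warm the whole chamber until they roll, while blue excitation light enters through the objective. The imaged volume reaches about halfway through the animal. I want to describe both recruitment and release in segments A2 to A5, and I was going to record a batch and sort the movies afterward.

Recording a batch and sorting it afterward is the right approach. It needs rethinking when light through the objective activates nociceptors, because larvae roll toward that input and mostly show the lens muscles that are contracting. Your rolls are started by warming command neurons downstream of the nociceptors, and the objective only supplies imaging light. The trigger therefore gives no nociceptive cue on the side you observe.

1. Acquire about 60 frames per second. A rotation takes on the order of a second or two, so check that this resolves the wave at your chamber temperature.
2. Label each roll as clockwise or counterclockwise. Separately, note whether the visible muscles are shortening into the bend or lengthening out of it. Report these counts before discarding any movies.
3. Use the first session's counts to schedule the rest. Goro activation can yield both views, but there is no established ratio for your preparation.
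4. Count a muscle as active when it brightens and shortens together. Track a few recognizable muscles and calculate ΔF/F = (F − F0)/F0, where F0 is baseline fluorescence. The signal should climb as they approach the bend.
5. Put the rolls on a common axis with phase = (t − t0)/T. Here t0 is the moment the ventral midline of a middle segment is centered, and T is the time until it returns there.
6. Analyze the two views separately, taking onsets from contracting views and describing release from relaxing ones. Muscles merge visually inside the bend, so losing sight of one does not time its offset. List any quiet muscle as undetected in that view.

Finally, check that matching muscles in A2 to A5 activate nearly together. The wave should run from ventral to dorsal along one flank and from dorsal to ventral along the other, with opposite roll directions giving mirror images.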